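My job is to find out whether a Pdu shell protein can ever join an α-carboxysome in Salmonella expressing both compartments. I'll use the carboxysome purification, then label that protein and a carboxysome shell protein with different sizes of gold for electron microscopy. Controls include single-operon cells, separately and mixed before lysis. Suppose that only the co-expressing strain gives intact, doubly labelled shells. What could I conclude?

Antibody cross-reaction is the usual objection, but it would give double labels in the controls too.

I'll be viewing only what survives preparation, which misleads when survivors stand in for the whole. Zinc-induced vimentin bundles, probably lost from microscope grids during handling, look deceptively rare that way. Here each compartment's protocol misses the other's enzyme activity, so a full inventory would need a split culture, both protocols and both assays on each.

But my question is whether mixed shells exist at all. Losing other particles can't undo the ones I see. I could conclude that they do, so I'll go ahead with the single purification, checking that doubly labelled particles hold Rubisco before calling them carboxysomes, since shell proteins move both ways.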